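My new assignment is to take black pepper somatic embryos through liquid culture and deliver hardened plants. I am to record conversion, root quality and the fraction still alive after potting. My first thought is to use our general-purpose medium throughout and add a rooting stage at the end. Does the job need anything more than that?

It needs a different sugar at each stage. Converting pepper embryos in the customary 3% sucrose gives feeble taproots, and I would lose around half the plants at hardening, rooting stage included. Converting them in 3% glucose gives thick, branched taproots, and nearly all survive. I cannot use glucose throughout, because the embryos hardly multiply in it. I will prepare two hormone-free Schenk and Hildebrandt media, one with 1% sucrose for multiplication and one with 3% glucose for conversion, and pot the plantlets directly after 30 days in the second.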